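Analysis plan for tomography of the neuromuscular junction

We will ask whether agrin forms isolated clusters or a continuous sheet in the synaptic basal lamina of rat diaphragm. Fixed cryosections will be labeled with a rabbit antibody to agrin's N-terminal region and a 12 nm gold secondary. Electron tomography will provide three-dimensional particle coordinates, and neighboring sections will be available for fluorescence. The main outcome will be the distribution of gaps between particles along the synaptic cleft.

The customary first move would be to treat wide gaps as matrix lacking agrin. That reading fails in mouse kidney cryosections, where a rabbit C-terminal agrin antibody and 12 nm gold secondary leave most of the glomerular basement membrane unmarked despite ready detection by fluorescence. Adding an unconjugated bridging antibody uncovers two layers there. Our antibody and tissue differ, but a similar shortfall would make a continuous sheet resemble islands.

A pilot on adjacent sections will therefore precede tomography. One arm will receive primary and anti-rabbit gold. The other will receive primary, goat anti-rabbit IgG, and 12 nm anti-goat gold. Both will be blocked with IgG-free bovine serum albumin without goat serum, and each will have a no-primary control. We will count particles per micrometer of basal lamina.

A clear unbridged pattern above background will commit us to unbridged labeling. If only the bridged arm qualifies, we will acquire all tomograms that way, allow for an estimated extra offset of up to 10–15 nm, and analyze gaps well above 20 nm.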